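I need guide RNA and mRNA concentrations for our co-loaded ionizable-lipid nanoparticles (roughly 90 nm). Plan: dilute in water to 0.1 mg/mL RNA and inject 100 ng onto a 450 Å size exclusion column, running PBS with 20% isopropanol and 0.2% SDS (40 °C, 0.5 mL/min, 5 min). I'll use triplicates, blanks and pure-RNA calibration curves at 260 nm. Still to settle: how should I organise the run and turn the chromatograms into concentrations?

SDS and isopropanol break the particles open on the column, releasing both RNAs. The large mRNA elutes first, followed by the guide, and lipids absorb little at 260 nm, so each RNA can be quantified directly.

Equilibrate to a stable baseline, then run a blank, five or six standards of each RNA bracketing its expected load, another blank and your randomised triplicates (1 µL each). Finish with a mid-range check standard. Integrate both peaks consistently and fit area against injected mass separately for each RNA. Divide each sample's interpolated mass by the injection volume and multiply by the dilution factor. For example, 50 ng in 1 µL after tenfold dilution means 0.5 mg/mL. Report means, standard deviations and the guide-to-mRNA ratio.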